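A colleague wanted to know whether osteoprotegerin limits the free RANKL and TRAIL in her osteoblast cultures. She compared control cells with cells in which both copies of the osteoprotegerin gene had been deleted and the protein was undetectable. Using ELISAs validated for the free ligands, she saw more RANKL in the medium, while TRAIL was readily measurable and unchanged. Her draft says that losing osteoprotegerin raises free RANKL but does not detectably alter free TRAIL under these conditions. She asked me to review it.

Her reading is sound. A flat ligand level can mislead when a receptor is blocked with an antibody, because the antibody may release one ligand and leave another bound. In that design, each ligand needs a displacement test on preformed complexes. Here the gene is deleted and the protein is absent, so no osteoprotegerin remains to hold TRAIL, and that test is unnecessary. She should compare the genotypes across independent cultures as usual, report each difference with its confidence interval, and keep the conclusion as written.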